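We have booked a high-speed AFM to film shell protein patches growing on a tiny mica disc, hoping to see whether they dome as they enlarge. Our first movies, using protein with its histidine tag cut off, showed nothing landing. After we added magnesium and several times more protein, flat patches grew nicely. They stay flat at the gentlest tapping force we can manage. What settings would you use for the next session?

Each frame records a balance between the patch's tendency to bend and its attraction to mica, whatever the scan speed. Your magnesium rescue may have stuck the patches down flat, and gentler tapping cannot undo that.

Change the sample first. Keep the histidine tag and linker as a flexible, positively charged anchor, and film at pH 6.5 without divalent cations. Add protein sparingly until separate islands appear, then measure profiles in individual frames. Tethering has been examined in few proteins, so check that your islands stand roughly a nanometer taller than the protein's own thickness.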